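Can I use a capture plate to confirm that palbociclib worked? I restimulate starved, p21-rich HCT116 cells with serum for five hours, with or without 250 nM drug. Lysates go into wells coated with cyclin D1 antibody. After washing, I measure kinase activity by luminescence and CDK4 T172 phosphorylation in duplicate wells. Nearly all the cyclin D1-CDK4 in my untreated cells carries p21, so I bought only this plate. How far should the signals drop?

Your wells capture cyclin D1 whether or not p21 is attached, so neither signal need drop. Washing should remove palbociclib, and treatment apparently leaves the active CDK4 p21-free, whatever the untreated composition was. Confirm inhibition from phospho-pRb T826 divided by total pRb in whole lysate. Then add p21 capture wells, where phosphorylation and activity should fall, and normalize both plates to recovered CDK4, reporting recovery too. Neither plate substitutes for the other. Evidence for the redistribution is indirect, so check that cyclin D1-associated activity survives p21 depletion of treated lysate.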